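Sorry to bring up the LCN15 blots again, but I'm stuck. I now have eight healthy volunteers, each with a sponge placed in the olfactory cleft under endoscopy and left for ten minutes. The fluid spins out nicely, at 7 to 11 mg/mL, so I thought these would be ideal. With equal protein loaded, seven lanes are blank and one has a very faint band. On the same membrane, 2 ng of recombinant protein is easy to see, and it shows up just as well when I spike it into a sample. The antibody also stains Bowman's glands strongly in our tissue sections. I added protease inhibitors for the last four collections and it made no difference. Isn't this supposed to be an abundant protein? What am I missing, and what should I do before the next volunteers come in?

Yes, LCN15 is abundant in olfactory mucus, and I suspect your sponges are missing it. I'd switch to a small head-down lavage, which is more dilute but can be much richer in LCN15 per unit protein. If you load 20 µg, your 2 ng control represents just 0.01% of the protein, so the shortfall is large. The spike clears transfer and detection, but presumably never went through the sponge. The mechanism is uncertain, and there are three possibilities worth testing:

- The sponge is probably collecting mostly other fluid. Olfactory mucosa is patchy and lies deep in the narrow cleft, where saline can pool but a sponge may barely reach. Ten minutes of contact can also provoke plasma leakage and reflex secretion, so neither endoscopic placement nor a good protein yield guarantees olfactory mucus.

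- The sponge may retain LCN15, or trap the mucus gel while releasing the watery fraction. Heat a used sponge in reducing SDS sample buffer and blot the extract, along with any pellet. Also pass a spiked sample through a fresh sponge and compare it with the input. If there's a loss, change material or add a detergent elution.

- The antibody may miss the endogenous protein on blots, since tissue staining doesn't validate that use. Run olfactory mucosa lysate with fresh reducing agent, and try a second antibody against another epitope.

Before anyone else comes in, put those controls on one blot and run a Coomassie gel of your existing samples beside diluted serum. A serum-like pattern with little near 20 kDa points to the wrong fluid, while a strong band in the sponge extract shows retention. Other lipocalins run in that region, so a stained band alone won't identify LCN15. If it's still unclear, mass spectrometry on two samples will tell you whether it's there.

Then book just two volunteers, ideally young because levels tend to fall with age. Have each kneel face down, forehead on the floor, and instill 1 mL of 37°C saline into one nostril. After one minute, have them stand and catch the fluid, then freeze it in liquid nitrogen and store at −80°C. Use your current sponge on the other side, keep every fraction, and blot equal protein, starting at about 2 µg per lane. Include respiratory mucus from a ten-minute nostril sponge. The lavage should give a much stronger band than that, and if it doesn't, check posture first.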